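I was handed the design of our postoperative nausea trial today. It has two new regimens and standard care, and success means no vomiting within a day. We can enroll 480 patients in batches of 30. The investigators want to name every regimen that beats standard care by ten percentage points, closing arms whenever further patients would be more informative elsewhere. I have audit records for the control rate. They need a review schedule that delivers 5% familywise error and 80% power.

My first instinct is to borrow the fixed design's error rate and start looking after 30 patients, since neither the total nor the final rule changes. That won't do. Closing arms by expected loss can raise false positives on its own. If standard care starts badly and is closed, its low estimate stays put and flatters both regimens. A lucky regimen could likewise be closed and still selected. This explanation is probable but untested, so I'll inspect the closed arms in my simulated false positives.

What do I need to code? The posteriors are Beta(1 + successes, 1 + failures). There are four possible conclusions: neither regimen clears the margin, only the first does, only the second does, or both do. I'll call the posterior probability of the likeliest one P. Each permitted set of open arms has a gain, which is the updated P averaged over beta-binomial predictions for the next batch, less the current P. The largest gain determines who continues.

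I'll begin with all 480 patients in a single stage. Unless that reaches 80% power with error comfortably under 5%, we have to revisit the size or margin.

Then comes the main job. With dropping on and the total held at 480, I'll simulate three identical arms and move the first look from 30 to 60 to 90 and onward until familywise error meets 5%. I'll check power at that setting under our alternative, storing gains and best decisions at every stage of both scenarios.

Only afterward will I touch early stopping. The trial ends when the best gain is no greater than C/Q, a stage's cost over the loss from concluding wrongly. I can replay the stored runs over a grid and take the highest value that passes both targets. Because tuning can exploit simulation noise, I'll confirm with 5,000 fresh runs per scenario. I'll also simulate keeping every arm, which sometimes needs fewer patients.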